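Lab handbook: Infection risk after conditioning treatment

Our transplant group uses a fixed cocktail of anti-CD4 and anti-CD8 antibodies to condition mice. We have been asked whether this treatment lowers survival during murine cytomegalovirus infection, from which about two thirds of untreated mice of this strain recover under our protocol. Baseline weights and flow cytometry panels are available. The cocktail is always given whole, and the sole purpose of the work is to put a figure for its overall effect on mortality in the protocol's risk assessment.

Run two concurrent groups, one given the cocktail and one given matched isotype antibodies, and compare their survival as usual.

Separate CD4 and CD8 groups are needed when the question is whether T cells play any part in an infection. The subsets can cause damage and hold each other in check, so removing both can conceal the harm of removing one. Here, however, the request concerns only the net effect of losing both, which two groups measure directly.

1. **Randomize within sex and age.** This keeps background differences in susceptibility from being credited to the cocktail.

2. **Size the groups for the smallest loss that would change the risk assessment.** Use 80% power and a two-sided threshold of 0.05, because there is only one primary comparison.

3. **Follow the actual conditioning schedule.** The estimate must describe the treatment that the transplant group gives.

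4. **Confirm depletion in a few reserved mice.** Examine affected organs, such as liver and spleen, because blood counts can overstate how completely cells have been removed.

5. **Weigh daily and apply identical humane endpoints.** Unequal criteria for euthanasia would bias the survival curves.

6. **Measure tissue virus at about three weeks.** Treated mice may survive yet clear virus slowly. Label these values as coming from survivors.

7. **Run one log-rank test and report the survival difference.** With surviving proportions S1 and S2, its approximate standard error is √[S1(1−S1)/n1 + S2(1−S2)/n2]. The difference plus or minus 1.96 standard errors gives a rough 95% interval, which shows how much risk remains plausible.

8. **State the conclusion for the whole cocktail.** Call the added risk small only if the interval excludes an important loss, and make no claim about either subset.

The effects of combined depletion vary between mouse models, and many show no such concealment. Check survival, weight recovery and late virus in our own animals before relying on another lab's figure.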